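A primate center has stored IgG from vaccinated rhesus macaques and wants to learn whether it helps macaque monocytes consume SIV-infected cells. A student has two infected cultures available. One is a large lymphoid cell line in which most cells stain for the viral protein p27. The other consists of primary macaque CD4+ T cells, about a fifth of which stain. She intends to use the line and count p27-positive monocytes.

**1. Which culture should she choose, and why?**

She should choose the primary cells. Monocytes must surround what they ingest, and an oversized target may give no signal however heavily infected it is. The vaccine antibodies would then wrongly appear useless. With small primary targets, a fifth infected is likely to be enough.

**2. How should she measure uptake?**

As a starting point, she can treat 30,000 targets with titrated IgG for 30 minutes at 37°C and add 90,000 fluorescently labeled monocytes for three hours. She then stains surface CD3 and internal p27, setting the p27 gate on a sample without antibody. Specific uptake is the percentage of p27-positive monocytes with immune IgG minus that with irrelevant IgG. Surface CD3 flags attachment.

**3. How certain is it that the line would fail?**

It is uncertain. The concern comes from human CEM-NKr cells, where results conflict between groups and size is only the suspected cause. She should assay both cultures together. Uptake of primary cells alone would show that the line hides activity.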